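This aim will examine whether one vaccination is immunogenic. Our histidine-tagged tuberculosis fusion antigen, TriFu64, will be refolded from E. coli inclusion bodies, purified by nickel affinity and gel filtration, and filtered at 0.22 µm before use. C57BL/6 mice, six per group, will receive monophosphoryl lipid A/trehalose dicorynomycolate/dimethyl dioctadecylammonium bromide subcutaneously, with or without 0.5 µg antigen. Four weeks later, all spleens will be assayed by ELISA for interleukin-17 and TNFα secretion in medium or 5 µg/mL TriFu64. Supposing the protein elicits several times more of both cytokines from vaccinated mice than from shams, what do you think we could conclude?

You could conclude that a single vaccination is immunogenic, priming a splenic recall response to TriFu64 that is detectable at four weeks.

The strength of the design is that the shams receive the same adjuvant and their cells meet the same protein in culture. A protein made in E. coli may carry endotoxin, which a 0.22 µm filter will not remove and which could induce TNFα directly. However, it would stimulate both sets of spleens, raising the sham background too. To explain a severalfold difference, traces injected with just 0.5 µg of protein would have to leave the spleen hyperresponsive for a month, beyond any effect of the much larger dose of lipid A adjuvant given to both groups. That is implausible. The accompanying interleukin-17 also fits the recall of primed T cells, as expected with this adjuvant.

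Report each mouse's cytokine concentrations after subtracting its medium-only value, and compare the two groups of six. Higher responses in the vaccinated group would satisfy this aim.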